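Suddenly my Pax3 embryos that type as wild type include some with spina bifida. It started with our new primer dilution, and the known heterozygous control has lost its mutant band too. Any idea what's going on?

Your PCR has almost certainly stopped detecting the mutant allele, and the new dilution is the likely culprit. The heterozygous control shows that carriers now read as wild type, so don't trust any wild-type call made since the change.

These are the causes, likeliest first:

1. The mutant-specific primer was omitted, swapped or diluted incorrectly. Check the stock labels against the protocol and make fresh 10 µM dilutions, using 10 µl of 100 µM stock plus 90 µl of water or low-EDTA TE.
2. The primer ratio changed, letting the wild-type product outcompete the mutant one. Check whether the old mix used unequal amounts, or run each allele separately with primers at 0.2 to 0.5 µM.
3. The stock itself is degraded or, if newly ordered, wrong. Check the order and replace it if a fresh dilution also fails.

One run should tell these apart. Test the known heterozygote, a wild type and water with the suspect dilution, a fresh one and any leftover old one, and include the mutant primer pair alone. If fresh primers restore the band, discard the suspect dilution. If only the separate reaction works, it is competition. If nothing works, try fresh control DNA and master mix while you reorder.

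One detail needs following up. Spina bifida usually means a Pax3 homozygote, which should give no band at all if only the mutant reaction has failed. A wild-type band suggests either maternal contamination, which can amplify well without competition, or an occasional affected heterozygote. Retype those from well-rinsed embryonic tail or limb tissue. If they remain ambiguous, absent limb muscle on MyoD or myosin staining at about E12.5 identifies homozygotes.

Then retype everything since the change, including weanlings, and hold off culling any supposed wild types. White belly spots are a handy cross-check for carriers. In future, reject any run in which the heterozygous control lacks either band.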